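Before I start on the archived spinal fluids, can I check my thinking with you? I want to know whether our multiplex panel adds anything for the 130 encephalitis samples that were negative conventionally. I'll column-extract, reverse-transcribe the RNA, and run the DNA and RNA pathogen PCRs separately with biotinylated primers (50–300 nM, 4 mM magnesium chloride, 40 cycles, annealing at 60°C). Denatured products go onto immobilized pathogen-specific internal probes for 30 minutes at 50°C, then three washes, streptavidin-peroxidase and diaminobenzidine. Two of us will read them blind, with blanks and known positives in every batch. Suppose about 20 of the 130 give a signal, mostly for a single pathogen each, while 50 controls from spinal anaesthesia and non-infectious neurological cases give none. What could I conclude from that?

Forty cycles with many primer pairs and 4 mM magnesium could generate biotinylated primer dimers and unintended products. To produce a signal, however, these must also bind an internal probe and survive washing, which requires a second sequence match. Explaining the result would take false signals in roughly 15% of cases, which should give seven or eight positive controls rather than none. Inflamed fluid contains more human DNA, so the comparison is imperfect, but promiscuous binding would tend to involve several probes or the same troublesome one repeatedly. Provided the blanks are clean, this is unlikely to explain most signals.

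A separate concern is that genuine nucleic acid need not identify the cause. Infiltrating leukocytes can carry latent EBV or HHV-6, and HHV-6 can be chromosomally integrated. This would matter if those viruses dominated the positives, but much less for HSV or enterovirus in a compatible illness.

The reasonable conclusion is that the panel adds detection, finding pathogen nucleic acid in about 15% of conventionally negative samples, with a 95% interval of roughly 10–23%. The negative controls support good specificity, although zero of 50 remains compatible with a false-positive rate of up to about 6%. The positives are credible candidate diagnoses, with individual attribution resting on clinical fit and ideally sequencing or an independent PCR. The remaining 110 are not thereby shown to be uninfected, since targets may be off the panel, scarce or degraded in storage.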